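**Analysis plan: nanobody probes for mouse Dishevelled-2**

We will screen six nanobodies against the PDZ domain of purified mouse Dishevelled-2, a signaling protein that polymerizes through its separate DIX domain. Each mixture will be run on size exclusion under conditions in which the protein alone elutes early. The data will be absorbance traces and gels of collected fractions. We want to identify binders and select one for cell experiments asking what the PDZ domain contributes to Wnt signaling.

We will retain and analyze every fraction, and determine whether each nanobody preserves assembly before interpreting any signaling result. Scoring only the early peak could reject a binder that dismantles the polymer. One nanobody against human p62 breaks up its oligomers from an epitope distant from the assembly domain. Whether ours do anything similar to Dishevelled is unknown, so we will treat it as a risk to be tested.

Each nanobody will be titrated from 0 to 8 molar equivalents at a fixed Dishevelled concentration. Reference runs will contain nanobody alone and a polymerization-defective DIX mutant. Gels of inputs and fractions will be checked for precipitation and proteolysis.

Intact Dishevelled shifting later will be scored as disruption. Nanobody co-eluting with Dishevelled in the early peak will be scored as binding with large assemblies surviving. We will report the share of protein in each region, so that partial disruption is visible.

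A signaling change caused by a disruptive nanobody could reflect either PDZ blockade or lost polymerization. We will therefore advance only binders that leave assembly intact, and screen more if none qualifies.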